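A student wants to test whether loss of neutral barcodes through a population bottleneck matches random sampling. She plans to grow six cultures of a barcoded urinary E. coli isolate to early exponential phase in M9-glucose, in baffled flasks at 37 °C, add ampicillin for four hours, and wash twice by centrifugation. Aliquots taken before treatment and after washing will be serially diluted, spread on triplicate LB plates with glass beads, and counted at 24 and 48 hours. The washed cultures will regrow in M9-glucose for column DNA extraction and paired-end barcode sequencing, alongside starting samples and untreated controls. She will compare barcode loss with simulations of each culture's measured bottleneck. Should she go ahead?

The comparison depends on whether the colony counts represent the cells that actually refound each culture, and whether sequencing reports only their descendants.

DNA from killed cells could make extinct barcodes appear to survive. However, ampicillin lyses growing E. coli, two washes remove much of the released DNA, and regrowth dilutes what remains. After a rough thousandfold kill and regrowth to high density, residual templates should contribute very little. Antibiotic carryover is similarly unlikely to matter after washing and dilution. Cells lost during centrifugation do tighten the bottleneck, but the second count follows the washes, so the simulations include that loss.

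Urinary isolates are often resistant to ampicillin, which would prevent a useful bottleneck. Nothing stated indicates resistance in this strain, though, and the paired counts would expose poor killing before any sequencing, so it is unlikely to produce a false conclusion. One link remains unmeasured: whether a treated cell that can regrow in liquid M9-glucose can also form a colony on LB. Wall damage might make survivors sensitive to their surroundings, but first principles do not say how much. The effect has been measured experimentally in ampicillin-treated E. coli, and the evidence is narrow. When the cells were growing quickly in minimal medium, rich agar can miss the great majority of those that recover in liquid. Extra plates or longer incubation will not bring back cells that die on plating.

The real bottleneck could therefore be far wider than the simulated one, and the surplus of surviving barcodes would look like a departure from random sampling.

She should proceed only with the bottleneck measured by most probable number in drug-free M9-glucose, before and after treatment, using tenfold dilutions with about 24 wells each, read once turbidity stops appearing in new wells. Parallel plates that agree before treatment but fall short afterwards would confirm the undercount.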